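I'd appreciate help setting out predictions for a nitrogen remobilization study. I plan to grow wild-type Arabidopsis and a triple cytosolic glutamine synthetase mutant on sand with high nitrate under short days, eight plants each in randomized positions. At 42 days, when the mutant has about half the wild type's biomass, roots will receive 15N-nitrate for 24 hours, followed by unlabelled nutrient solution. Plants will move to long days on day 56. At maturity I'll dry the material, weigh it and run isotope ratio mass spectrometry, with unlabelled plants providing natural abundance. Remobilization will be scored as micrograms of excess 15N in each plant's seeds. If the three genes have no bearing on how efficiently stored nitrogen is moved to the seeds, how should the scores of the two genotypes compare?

Excess 15N in seeds is the product of two quantities: the tracer a plant acquired and the fraction of it that reached the seeds. Only the second reflects remobilization efficiency, so equal scores at equal efficiency would require equal uptake.

Uptake is unlikely to be equal here. With nitrate plentiful, absorption over 24 hours depends largely on root size and growth demand, and the mutant has half the biomass when labelled. It would need twice the uptake per gram to compensate, whereas impaired glutamine synthesis is more likely to restrain uptake. Randomization and replication cannot remove this systematic difference, and subtracting natural abundance corrects only the background.

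As an illustration, a wild-type plant absorbing 200 μg of tracer and a mutant absorbing 100 μg would score 120 and 60 μg if both moved 60% to their seeds. That looks exactly like a severe remobilization defect. Later catch-up growth would not repair the gap, because the nitrogen acquired then is unlabelled.

If the genes have no bearing on remobilization efficiency, the mutant should therefore still score lower, at roughly half the wild-type value, with the exact ratio set by uptake. The score should instead be seed excess 15N divided by whole-plant excess 15N, calculated from the dry mass, nitrogen content and atom percent excess of seeds, rosette, stems, silique walls, shed leaves and recoverable roots. Extra plants harvested just after the pulse would confirm initial uptake. That fraction should be similar in both genotypes under the stated hypothesis.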